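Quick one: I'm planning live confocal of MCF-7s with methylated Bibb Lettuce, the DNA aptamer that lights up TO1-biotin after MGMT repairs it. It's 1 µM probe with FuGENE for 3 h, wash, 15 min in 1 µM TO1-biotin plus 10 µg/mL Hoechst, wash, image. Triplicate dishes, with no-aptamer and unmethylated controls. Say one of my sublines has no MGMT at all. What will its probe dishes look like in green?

Without MGMT, the O6-methylguanine should stay put over those three hours, so the aptamer won't fold properly and will activate the dye only weakly. That leaves a little leak from unrepaired probe, plus whatever the dye does by itself.

TO1-biotin is a cationic thiazole orange derivative, so I did wonder about it collecting in mitochondria and passing for repaired probe. To fool you, that signal would have to rival the folded aptamer and be specific to the probe dishes. The dye is only weakly fluorescent unless held rigid, you're staining briefly and washing, and any mitochondrial or other cellular binding will be equally present in your no-aptamer dishes. It just sets the baseline.

So at matched settings, that subline's probe dishes should look dim in green, at or slightly above its no-aptamer dishes, perhaps with a faint haze or a few weak puncta. They should be clearly darker than its unmethylated controls and than probe dishes of MGMT-positive MCF-7s, with normal blue nuclei throughout.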